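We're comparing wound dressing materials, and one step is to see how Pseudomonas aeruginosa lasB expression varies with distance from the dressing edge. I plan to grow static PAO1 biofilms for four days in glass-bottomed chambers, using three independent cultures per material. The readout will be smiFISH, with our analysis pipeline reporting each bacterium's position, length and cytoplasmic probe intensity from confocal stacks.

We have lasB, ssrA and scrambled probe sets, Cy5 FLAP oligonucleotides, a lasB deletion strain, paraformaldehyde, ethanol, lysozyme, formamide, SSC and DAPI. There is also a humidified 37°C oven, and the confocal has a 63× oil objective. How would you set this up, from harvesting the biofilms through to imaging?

Distance from the dressing only survives if the biofilm stays where it grew, so harvesting should mean fixing in the chamber. Rinsing live biofilms risks both stripping loose biomass and changing short-lived transcripts.

The harder problem is that a lasB gradient could arise without any change in its regulation. If biofilm near one material is denser, probes may enter poorly, and if the dressing damages cells, they may lose RNA generally. Either would resemble local repression, and neither the deletion strain nor scrambled probes would reveal it, since they report background. Your ssrA set should expose large effects of this kind, although its stability makes it an imperfect guide to mRNA loss. With only Cy5 available, it needs separate chambers. Dressing fluorescence worries me less because scrambled samples will show it, and your recorded positions let you compare cells at equal depth, where optical losses should be similar.

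I would grow lasB, ssrA and scrambled chambers for each culture and material, plus the deletion strain probed for lasB. Mark the dressing edge underneath, gently add paraformaldehyde to 4% final, and fix for 30 minutes. Rinse with RNase-free buffer, leave in 70% ethanol overnight at 4°C, rehydrate, and try 1 mg/mL lysozyme for ten minutes. Equilibrate in 10% formamide with 2× SSC, then hybridize FLAP-annealed probes in that buffer overnight in the humidified 37°C oven. Wash twice for 30 minutes under the same conditions, stain with DAPI and image in 2× SSC. Tile outward from the mark at fixed settings through the bottom 10 µm or so, where the oil objective performs best, and segment on DAPI so that dark cells count. Read a background-corrected lasB gradient as specific regulation only where ssrA stays level or changes much less over the same distances.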